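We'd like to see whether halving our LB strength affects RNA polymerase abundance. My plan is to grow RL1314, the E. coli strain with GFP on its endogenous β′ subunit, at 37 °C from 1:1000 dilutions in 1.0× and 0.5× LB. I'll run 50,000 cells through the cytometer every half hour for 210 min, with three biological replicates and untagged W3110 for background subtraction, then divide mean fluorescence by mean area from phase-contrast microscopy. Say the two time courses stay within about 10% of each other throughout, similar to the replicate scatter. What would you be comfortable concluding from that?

Let's start with what the cytometer sees, which is mature GFP plus autofluorescence. W3110, matched for medium and time, removes the latter. Since β′ is made from its own locus and is mostly assembled into polymerase, the remainder should follow enzyme abundance, and a real drop should dim the cells.

Could cleaved GFP hide that drop? Each free tag would still have come from one β′, and both proteins are stable enough that growth dominates their removal. To mask a 25% fall, roughly a quarter of the signal would have to come from extra orphaned GFP in just one medium. That is unlikely with this mild dilution.

We should also remember that fluorescence per projected area scales roughly as concentration times cell width. A sizeable concentration change could hide only behind a similarly sized, opposite width change. We expect small width differences here, and our images already let us check.

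So we can comfortably conclude that halving LB produced no detectable change in size-normalised β′-GFP, and hence in RNA polymerase abundance by this measure, over 210 min at a resolution of roughly 10%. Smaller shifts remain possible, and the result doesn't address polymerase activity or later times, when the weaker medium may be exhausted sooner.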